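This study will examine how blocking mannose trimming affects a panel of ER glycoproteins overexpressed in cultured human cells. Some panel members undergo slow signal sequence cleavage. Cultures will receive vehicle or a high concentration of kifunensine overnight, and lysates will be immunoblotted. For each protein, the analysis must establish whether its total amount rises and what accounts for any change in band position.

The usual first approach would be to score every upward shift as retained mannose. That remains our starting expectation, but it can miss a second change. Tagged EDEM1 overexpressed in a human line stays shifted after N-glycan removal following long, high-dose treatment. We will treat this as a risk for other panel members, particularly those cleaved slowly.

For abundance, all forms of a protein will be quantified together, which needs no digest.

For mobility, denatured vehicle and treated lysates will each be incubated with and without PNGase F to the manufacturer's specification. The four samples will share a gel, with digested lanes adjoining and matched for target protein. Persistent gaps will be retested with additional enzyme or time.

Because the cause of such gaps is unknown, none will be assigned to an uncleaved signal sequence without direct evidence, for which we would first try N-terminal mass spectrometry.

Shifts that vanish on digestion will be attributed to N-glycans without further work. Those that survive complete digestion will be reported as not explained by N-glycan mannose alone.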